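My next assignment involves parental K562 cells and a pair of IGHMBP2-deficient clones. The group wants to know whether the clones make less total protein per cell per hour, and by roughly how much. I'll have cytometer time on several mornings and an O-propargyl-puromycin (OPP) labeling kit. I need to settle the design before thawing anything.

These cells do have a known trap. Their ATF4 translation readouts increase a little even though phospho-eIF2α, CHOP and ATF4 target transcripts show no detectable rise. If I were being asked to exclude a mild integrated stress response, I'd want a dual-color ATF4 reporter, ISRIB across all lines and a re-expression control.

But the quantity requested is total protein synthesis. OPP is incorporated into nascent chains and can reveal a mild defect whichever pathway causes it. The kit suits the job.

First, I'll get all three lines into exponential growth at the same density, with the same feeding schedule. This deserves the most care, since crowding or spent medium could shift translation as much as the genotype does.

Second, I'll set up controls. Cells without OPP, taken through the whole staining procedure, will give each line's background. Cells pretreated with cycloheximide will show whether labeling depends on translation.

Third, I'll pulse equal cell numbers with the kit's recommended OPP concentration for 30 minutes at 37 °C. Staggering additions and harvests will keep the exposure equal.

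Fourth, I'll wash, apply a fixable viability dye, fix, permeabilize and attach the fluorescent azide using a single batch of click mixture.

Fifth, I'll acquire all samples at the same settings, gating on single cells that were alive at fixation. I'll look at scatter too, because a size difference would matter when interpreting synthesis per cell.

Finally, I'll subtract background from each median and divide each clone's value by that morning's parental value. One minus that fraction is the decrease. I'll repeat with fresh cultures on separate days, treat those as my replicates, and show the clones individually so any disagreement is visible.

The write-up will give relative synthesis with a confidence interval and make no claim about its cause. I'll thaw the cells and proceed with OPP.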